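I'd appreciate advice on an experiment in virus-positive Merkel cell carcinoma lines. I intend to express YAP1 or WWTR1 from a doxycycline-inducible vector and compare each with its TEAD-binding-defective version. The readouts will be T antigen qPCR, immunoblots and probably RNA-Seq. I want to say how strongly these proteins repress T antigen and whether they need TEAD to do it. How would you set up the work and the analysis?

The most important change is to add GFP in the same vector and make induced GFP your reference. In MKL-1, YAP1 S94A and WWTR1 F52A raise large T (LT) and small T (ST) transcripts as well as LT protein. The wild-type proteins cut the transcripts roughly in half and reduce LT protein. A direct comparison adds the mutant's gain to the wild-type loss, exaggerating repression.

Mutant YAP1 also increases ST protein in WaGa, though the support there is a blot without quantification. Beyond those two lines the question is open, so let the GFP comparison tell you how the mutants behave in yours.

1. Set up GFP, wild-type and mutant lines in biological replicates, each with an uninduced partner culture. The mutants stay because they test whether repression requires TEAD binding.
2. Induce with 2 μg/mL doxycycline for 3 days, then measure LT and ST by RT-qPCR.
3. Give the remaining cultures fresh medium on day 3, with fresh doxycycline for the induced ones, and blot LT on day 6. This confirmation matters because qPCR can leave a twofold change nonsignificant.
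4. Compare induced with uninduced GFP. Movement in T antigen here points to a nonspecific effect of the drug or of overexpression.
5. Compare every construct separately with induced GFP. If the lines differ before induction, work out log2(induced/uninduced) for each and subtract the result for GFP.
6. For RNA-Seq, call each construct's hits against GFP. Discard a wild-type hit only if its mutant moves the gene the same way. Discarding everything the mutant changes would lose genes that move in opposite directions, including LT in MKL-1.

Finally, choose the baseline one readout at a time. Where a mutant closely matches GFP, you can use it. Wherever it departs from GFP, as it does for T antigen in MKL-1, report both wild type and mutant against GFP.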